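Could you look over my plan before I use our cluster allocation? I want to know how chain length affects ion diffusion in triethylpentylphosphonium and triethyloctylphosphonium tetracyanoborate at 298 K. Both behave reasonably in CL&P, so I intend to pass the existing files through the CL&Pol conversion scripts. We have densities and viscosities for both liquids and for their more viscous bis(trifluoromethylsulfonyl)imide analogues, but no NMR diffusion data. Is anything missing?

Yes, give the anion new charges before converting. If yours came from the customary CHELPG fit, turning on polarization can drive the anions together and slow both species by a factor of about four to seven. Your CL&P results would give no warning, and your chain-length trend could still look right. Poorly determined charges on the enclosed boron and carbons may be responsible, but the mechanism is unsettled.

Start by exporting a wavefunction for optimized tetracyanoborate. In Multiwfn, run the atomic dipole moment corrected Hirshfeld (ADCH) analysis, which assigns charges from the electron density and corrects them to reproduce the atomic dipoles. Take the corrected set, average over equivalent sites, and make one boron plus four carbons plus four nitrogens total exactly −1. Leave the charges unscaled. Put them in both topologies, and only then add Drudes, checking that core and Drude together recover each ADCH value.

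When you scale the Lennard-Jones well depths, touch only the cation–anion terms. Open the output and confirm that like-ion terms are unchanged. Scaling those too can leave you with too little density and diffusion some ten to twenty times too high.

Then do short validation runs. See whether close anion–anion contacts in the radial distribution function have grown since CL&P, and compare the densities with yours. Without NMR data, your analogues provide the transport check. Simulate them as well, keeping their standard anion charges. Your tetracyanoborates are less viscous, so they should diffuse faster.

If they instead lag well behind and show clustering, repeat the run with different anion charges and everything else fixed. If they are implausibly mobile and underdense, audit the scaling first.

The basis for this advice is small, although it concerns your family of liquids at your temperature. Repeat the validation if you move beyond either, and remember that a viscosity ranking is only a coarse check on absolute diffusion.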